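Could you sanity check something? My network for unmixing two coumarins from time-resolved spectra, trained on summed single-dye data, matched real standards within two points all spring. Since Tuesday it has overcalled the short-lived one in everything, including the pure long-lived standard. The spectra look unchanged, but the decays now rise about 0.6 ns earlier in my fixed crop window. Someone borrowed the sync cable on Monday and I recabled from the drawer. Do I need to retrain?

Probably not. The replacement cable has almost certainly shifted your time zero, since 0.6 ns corresponds to about 12 cm of extra coax. Your network learned fixed time bins, so an earlier decay leaves less signal in the late ones, which it reads as more short-lived dye.

To confirm, shift Tuesday's uncropped standards 0.6 ns later, crop as usual and rerun them. If they come back within two points, any of these will fix it:

- Refit the original cable, or adjust the sync delay until the rising edge matches a spring measurement.
- Move the crop window 0.6 ns earlier, refining the offset against the pure long-lived standard and checking it on a known mixture. This also rescues this week's data, provided the full histograms were saved.

If some bias remains, compare a fresh scatter response with an old one. A broader or doubled peak suggests poor triggering, so check that the cable is 50 ohm, the connectors are tight and the sync threshold sits near half the pulse height.

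Retrain only if you can't restore the response shape, using fresh single-dye data with random time shifts of a few hundred picoseconds. Aligning each session to its scatter peak before cropping will protect you from the next cable swap.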